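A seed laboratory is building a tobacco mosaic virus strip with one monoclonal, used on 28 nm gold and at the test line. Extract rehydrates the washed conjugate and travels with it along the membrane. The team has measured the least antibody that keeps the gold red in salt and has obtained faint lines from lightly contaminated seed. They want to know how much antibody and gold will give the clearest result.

Nominal detector dose is D = loading (µg/mL at OD 1) × OD × volume (mL). Detector binds first, covering a fraction f of viral epitopes that grows with D. Visibility requires covered sites and capture requires free ones, so a crude model gives signal ∝ f(1 − f). Raising loading or OD can therefore help or hurt, despite washing and multivalency.

Because f is unknown, cross 0.5–2 times the minimum stabilizing loading with OD 0.5–8 at fixed volume. Keep the stable combination giving the strongest replicated weak-positive line with clean blanks. This check matters because the mechanism is inferred and labs' optima differ, from around OD 0.5 to a background-limited 4–6.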